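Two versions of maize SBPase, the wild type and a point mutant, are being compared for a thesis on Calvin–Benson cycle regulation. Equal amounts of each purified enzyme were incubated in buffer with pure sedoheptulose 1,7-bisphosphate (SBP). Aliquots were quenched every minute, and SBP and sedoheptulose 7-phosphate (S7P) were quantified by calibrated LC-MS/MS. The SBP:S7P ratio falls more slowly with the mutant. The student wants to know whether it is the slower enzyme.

Start by asking what can contribute to the SBP peak. In general, the measured amount is T = A + U, where A is SBP available to the enzyme and U is inaccessible SBP or an indistinguishable compound. Calibration makes T accurate but cannot split it.

In a leaf given ¹³CO₂, assume that A turns over fully while U stays unlabelled. The unlabelled fraction at the plateau is then m₀ ≈ U/T, which gives A ≈ T(1 − m₀). In maize and cassava leaves, U can be half of T or more, so one must measure labelling or show that conclusions hold without SBP.

These tubes, however, contain purified enzyme and pure substrate. They have no compartments to hold SBP apart and no leaf compounds to mimic it, whatever species the protein came from. Hence U = 0 and A = T.

Use the concentrations as measured. Each SBP hydrolysed yields one S7P, so v = Δ[S7P]/Δt over the initial linear interval. Divide by enzyme concentration and compare replicates. A lower value means that the mutant is slower under these conditions.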